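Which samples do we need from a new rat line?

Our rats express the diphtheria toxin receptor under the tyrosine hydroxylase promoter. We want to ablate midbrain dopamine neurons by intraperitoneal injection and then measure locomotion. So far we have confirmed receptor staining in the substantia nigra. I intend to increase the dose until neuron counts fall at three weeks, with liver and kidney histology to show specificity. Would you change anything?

I would choose the comparison organs by where the promoter is active. Tyrosine hydroxylase is also expressed in sympathetic neurons and adrenal chromaffin cells. Circulating toxin may reach those more readily than the midbrain, so they could be gone before your target responds, while liver and kidney look healthy.

Survey expression throughout the body, then stain candidates for the receptor, including other catecholamine neurons in the brain. Run vehicle and a dose series extending at least tenfold below the expected brain-effective dose, with toxin-treated nontransgenic littermates. Count each candidate population alongside midbrain neurons on days 1, 3 and 7 and at three weeks. Early harvests show which cells go first.

In mice with microglial drivers, lung macrophages sharing those genes can be lost at about a tenth of the brain dose. Neither that ratio nor mouse doses can be assumed for your rats, so measure your own.

If a low dose removes peripheral cells while sparing the brain, test locomotion in that group too. Impairment would argue against an exclusively midbrain explanation.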